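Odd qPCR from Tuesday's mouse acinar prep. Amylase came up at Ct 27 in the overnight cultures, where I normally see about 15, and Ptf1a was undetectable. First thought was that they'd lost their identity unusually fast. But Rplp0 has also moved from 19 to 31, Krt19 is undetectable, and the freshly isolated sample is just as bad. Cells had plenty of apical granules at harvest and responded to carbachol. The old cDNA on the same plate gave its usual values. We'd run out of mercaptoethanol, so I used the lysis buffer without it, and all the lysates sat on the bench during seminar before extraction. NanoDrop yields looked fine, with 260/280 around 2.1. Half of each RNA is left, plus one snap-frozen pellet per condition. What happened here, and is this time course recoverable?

Your RNA almost certainly degraded during lysis and extraction. Acinar cells are loaded with RNase, and without mercaptoethanol enough can survive to destroy a lysate left on the bench. Amylase and Rplp0 both moved by 12 cycles, roughly 4,000-fold, so their ratio is unchanged and the scarcer transcripts have simply dropped below detection. Nothing here suggests lost identity, and the old cDNA clears the qPCR. The NanoDrop looks fine because fragmented RNA still absorbs.

The time course is probably recoverable from the frozen pellets, but leave them at minus 80 for now. First run the leftover RNA on a TapeStation, Bioanalyzer or gel. I'd expect a low smear without 28S and 18S bands, in which case no cleanup will rescue it and Tuesday's numbers should be discarded. If it's intact, suspect the reverse transcription, which your old cDNA didn't test, and repeat that with fresh reagents alongside a known good RNA.

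As you have only one pellet per condition, rehearse on spare acinar cells or a scrap of fresh pancreas. Use TRIzol, or your usual buffer with 10 µl of mercaptoethanol per ml. DTT at 40 mM is a good substitute if you're still out. Keep the pellets on dry ice and handle them one at a time, adding 1 ml of TRIzol or at least 600 µl of buffer while still frozen. Homogenise immediately and carry straight on, because thawing before lysis releases the RNase.

Aim for a RIN of about 7 or better, then reverse transcribe equal amounts together with RNase inhibitor. Rplp0 returning to about 19 will tell you it worked. If the RNA is moderately and similarly degraded across conditions, random priming and amplicons under about 100 bases can still give usable trends. Anything worse means a new prep.

Next time you need to step away, homogenise the lysates and put them at minus 80, where they'll keep for months.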